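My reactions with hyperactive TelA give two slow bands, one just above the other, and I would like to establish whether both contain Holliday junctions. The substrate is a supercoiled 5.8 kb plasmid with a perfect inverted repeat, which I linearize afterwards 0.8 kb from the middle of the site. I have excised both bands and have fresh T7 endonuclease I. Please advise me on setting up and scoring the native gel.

Most people would score for two-arm products at 5.8, 1.6 and 10.0 kb, but that overlooks what will probably be your strongest bands. With this kind of mutant and site, even light digestion releases mainly individual arms, consistent with cuts in all four strands. Your principal markers are therefore 5.0 and 0.8 kb.

Choose a gel that separates 5.0 from 5.8 kb, and stop it before the 0.8 kb fragment runs off. Load generously, since that fragment carries only about a sixth of the long arm's mass.

Split each purified species between a nuclease digest and a buffer-only incubation. The latter matters because TelA's normal resolution reaction makes fragments of the same two lengths. Add a digest of unreacted linear DNA to confirm that the repeat alone is not cleaved.

Score a species as consistent with a junction if it turns into arms while those controls stay intact. Your upper band may be a multimer with several junctions and may give more two-arm material, though arms should still predominate. These proportions are only qualitatively established, so try shorter, weaker digests to see how yours respond.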